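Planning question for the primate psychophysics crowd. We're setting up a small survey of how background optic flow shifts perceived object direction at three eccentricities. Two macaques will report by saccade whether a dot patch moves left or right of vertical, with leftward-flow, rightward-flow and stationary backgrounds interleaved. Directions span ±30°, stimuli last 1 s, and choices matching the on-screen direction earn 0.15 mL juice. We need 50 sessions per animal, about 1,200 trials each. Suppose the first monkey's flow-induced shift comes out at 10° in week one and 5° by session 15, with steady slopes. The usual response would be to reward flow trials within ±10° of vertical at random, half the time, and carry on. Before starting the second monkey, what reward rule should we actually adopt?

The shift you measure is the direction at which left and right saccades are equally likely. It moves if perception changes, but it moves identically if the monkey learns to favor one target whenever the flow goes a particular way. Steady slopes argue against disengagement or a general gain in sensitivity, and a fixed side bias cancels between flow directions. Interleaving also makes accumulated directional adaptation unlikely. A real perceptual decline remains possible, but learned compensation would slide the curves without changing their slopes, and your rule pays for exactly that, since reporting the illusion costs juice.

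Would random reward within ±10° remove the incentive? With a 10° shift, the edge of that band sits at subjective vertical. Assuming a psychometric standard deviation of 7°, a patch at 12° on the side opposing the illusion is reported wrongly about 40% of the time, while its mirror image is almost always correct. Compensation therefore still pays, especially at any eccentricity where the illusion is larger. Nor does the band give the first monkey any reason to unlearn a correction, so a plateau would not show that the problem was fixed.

Where would the boundary have to sit for those mirror-image errors to balance? At the direction that looks vertical to the monkey. Patches 2° to either side of it would then be misreported equally often, so favoring one target would lose more than it gained, while guessing would still cost juice.

You do not know that direction in advance, but the animal's choices estimate it. Each flow curve is displaced by the illusion plus any general side preference. Assuming the stationary curve is displaced by that same preference alone, a joint fit separates them. Leave the preference out of the boundary so that it remains costly.

I would train the second monkey to stable performance on stationary backgrounds, then reward every flow trial according to which side of the estimated perceptual boundary the patch falls on. Keep a separate estimate for each flow and eccentricity, update it after every trial, and balance the directions around it. Use the first animal's early 10° as a loose starting prior, replacing it with this animal's history as sessions accumulate.

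The logic holds only if estimation outruns learning, because a correction already learned looks just like perception. Use the rule from the very first flow trial, and check for a downward trend over the 50 sessions.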